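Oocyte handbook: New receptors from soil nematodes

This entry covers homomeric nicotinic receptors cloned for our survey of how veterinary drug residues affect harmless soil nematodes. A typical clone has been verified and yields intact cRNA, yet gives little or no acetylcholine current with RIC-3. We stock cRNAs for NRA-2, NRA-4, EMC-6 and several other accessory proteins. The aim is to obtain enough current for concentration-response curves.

1. Prepare receptor plus RIC-3, and a proven receptor separately. These provide a baseline and a check on the oocytes.
2. Add NRA-2, NRA-4 and EMC-6 to the baseline in three separate groups. This matters most, because individually useful helpers, including the two NRA partners, can silence a receptor when pooled. Retest the members of any failed pool.
3. Inject 12.5 ng of each cRNA in 50 nL. Test 12 to 15 oocytes per group with 100 µM acetylcholine, since responses are small and scattered.
4. Make same-day comparisons through at least day three, because weak expression develops slowly.
5. Repeat the winner in fresh oocytes, as the evidence behind this shortlist is limited.
6. Introduce further helpers individually, retaining only combinations that exceed the best single addition. Try pairs if all singles fail. Balance total RNA with unrelated cRNA so that overload cannot masquerade as interference.
7. If necessary, graft in a well-expressing relative's large intracellular loop and rescreen. Check the reciprocal chimera against that relative, because grafting can shift pharmacology.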